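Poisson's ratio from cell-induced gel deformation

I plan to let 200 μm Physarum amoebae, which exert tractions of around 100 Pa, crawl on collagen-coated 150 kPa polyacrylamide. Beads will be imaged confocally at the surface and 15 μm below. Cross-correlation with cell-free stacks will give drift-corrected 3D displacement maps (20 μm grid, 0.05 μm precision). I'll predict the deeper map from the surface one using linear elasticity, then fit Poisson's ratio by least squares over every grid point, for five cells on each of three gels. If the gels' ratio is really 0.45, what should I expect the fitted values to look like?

I first want to know how far these beads will move. Traction microscopy relies on a gel that is elastic, uniform and soft enough for cells to deform measurably, usually a few kilopascals for weak tractions. This gel should meet the first two conditions, but 100 Pa acting on 150 kPa gives a strain of only about 0.0007. For traction patches 20 to 50 μm across, I estimate surface displacements of roughly 0.01 to 0.03 μm, with less at 15 μm depth. Both are below the 0.05 μm precision.

Could fitting many points rescue that? Poisson's ratio only modestly alters how deformation decays with depth, so changing it by 0.05 would shift the deeper map by roughly a nanometre or less. Each cell covers around a hundred grid points, and even pooling fifteen cells only brings ideal random error down to about that level.

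I also have noise in the surface map used to make the prediction. Least squares will favour whichever ratio transmits the least of that noise downward. With noise exceeding signal, this bias can dominate, and adding cells won't remove it.

I would therefore expect values that don't reliably recover 0.45. They may scatter, hit the fitting bounds or cluster around a misleading value set by the noise, much like fits to pairs of cell-free stacks. I would use a gel of roughly 1 to 3 kPa, giving displacements around a micrometre. If the ratio of this particular stiff formulation is needed, I would deform it with an indenter or a stretching test.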